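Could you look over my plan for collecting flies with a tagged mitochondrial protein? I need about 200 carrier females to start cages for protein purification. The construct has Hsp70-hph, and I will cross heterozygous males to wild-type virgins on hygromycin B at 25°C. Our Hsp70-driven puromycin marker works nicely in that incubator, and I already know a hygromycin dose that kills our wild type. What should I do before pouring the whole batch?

Add heat shocks and check carrier survival first. Basal Hsp70 expression can handle puromycin, G418 and blasticidin yet leave hph carriers dying alongside their siblings. Give 30 minutes at 37°C, beginning 24 hours after setup and repeating on days 3, 5 and 7. Insertion site matters too, and the hygromycin evidence covers only one, so pilot your cross and wild type across doses, heated and unheated. Choose the lowest dose that kills all wild type while your cross yields about half its identically treated vehicle control, with every survivor PCR-positive.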